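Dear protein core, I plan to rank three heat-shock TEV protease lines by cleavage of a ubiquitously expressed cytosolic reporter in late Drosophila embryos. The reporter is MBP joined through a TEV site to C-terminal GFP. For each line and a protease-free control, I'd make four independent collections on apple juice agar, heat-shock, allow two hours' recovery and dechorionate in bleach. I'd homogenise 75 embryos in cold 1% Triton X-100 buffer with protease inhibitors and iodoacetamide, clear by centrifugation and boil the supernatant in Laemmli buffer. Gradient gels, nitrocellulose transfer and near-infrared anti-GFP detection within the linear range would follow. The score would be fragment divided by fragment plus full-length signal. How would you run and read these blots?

Your ratio is trustworthy if cleavage stops at lysis and both species are recovered and detected comparably. TEV remains active in cold Triton and resists many standard inhibitor cocktails, so cutting in the tube is a real possibility. However, iodoacetamide alkylates its catalytic cysteine. It will also modify cysteines in GFP, but that adds negligible mass and should affect both species alike.

Bleach could oxidise proteins, but during ordinary dechorionation the vitelline membrane and its waxy coat protect the embryo. Clearing could bias the score if one species pelleted preferentially, particularly after heat shock. Both MBP-GFP and free GFP are highly soluble, though, and two hours of recovery makes substantial selective loss unlikely. Boiling destroys GFP fluorescence, which doesn't matter for antibody detection, and prevents folded GFP from migrating anomalously.

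The embryo's own proteins also deserve thought. Abundant yolk proteins run at roughly 45 kDa and can distort bands or compete for membrane binding. Your bands should lie at roughly 70 and 27 kDa, well clear of them. Released MBP runs near the yolk, but you aren't detecting it. Induced Hsp70 will run near the intact reporter, but it is unlikely to saturate the membrane at ordinary loads and should be similar across lines.

Endogenous proteases could release a stable GFP fragment, which your heat-shocked, protease-free control would reveal. Unequal transfer of the two sizes could shift the absolute fraction, but a consistent bias preserves the order. Reporter made during recovery likewise means that you measure net cleavage at two hours, which is a fair basis for comparison.

I would run the blots as planned, calculate your ratio from the background-subtracted bands at roughly 27 and 70 kDa in each lane, and read it against the protease-free control. I am fairly confident that the risk of a misleading ranking is low, with any lines near complete cleavage read as tied at this time point.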